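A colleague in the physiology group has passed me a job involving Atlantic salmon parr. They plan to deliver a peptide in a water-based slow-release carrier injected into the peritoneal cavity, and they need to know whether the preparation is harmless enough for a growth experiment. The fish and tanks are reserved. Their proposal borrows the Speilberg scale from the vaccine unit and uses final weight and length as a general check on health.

What could go wrong in these fish and still earn a low grade? The scale is mostly about adhesions, with pigmentation confined to grades 5–6. In rainbow trout, water-based vaccines can leave pigment without adhesions, and some cause fluid buildup. That knowledge is thin and may not transfer to salmon or this carrier, so I'll need a pilot that looks directly.

I'll set up untouched fish, buffer injections, peptide alone, carrier alone and the full preparation, with an oil-adjuvanted vaccine as a reference. Buffer matters because a puncture can cause pigment by itself. Sampling around weeks three and ten should help me catch both passing and slow reactions.

Each fish gets checked for a swollen abdomen before I pick up the scalpel. My ventral cut will avoid the injection site, and I'll distinguish remaining carrier from free fluid. This is crucial for a growth experiment, as fluid inflates both weight and condition factor, K = 100 × weight (g) / fork length (cm)³. I'll read every K beside its necropsy record.

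Next to the Speilberg grade, pigment and adhesions will each be classed as none (0), single (1), moderate (2) or extensive (3). The fat underlying the puncture deserves the closest look.

None of those numbers reveals microscopic damage. Even from spotless fish, I'll preserve the puncture site and fat, heart, spleen, liver and anterior kidney. I want hematoxylin and eosin for necrosis and inflammation, and martius scarlet blue to pick out red fibrin, particularly in vessels, where it suggests thrombosis. Before blaming the carrier for fibrin, melanomacrophages, Mott cells or vacuolated liver, I'll see where and how often same-day controls have them.

Finally, I'll test each score between groups at each date with Kruskal–Wallis followed by Dunn's, and give my colleague the number affected out of the number examined for everything.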